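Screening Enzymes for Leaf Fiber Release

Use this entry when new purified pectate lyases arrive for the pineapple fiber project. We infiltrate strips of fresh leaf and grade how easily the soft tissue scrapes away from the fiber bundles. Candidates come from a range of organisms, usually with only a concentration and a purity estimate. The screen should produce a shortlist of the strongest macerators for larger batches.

1. Map activity against pH before treating any strips. This step matters most, because one house buffer can make an excellent enzyme look useless if its optimum lies elsewhere. Use 50 mM acetate, MES, Tris and glycine from pH 3.8 to 10, overlapping the ranges to separate buffer identity from pH. Pipette 10 µL of desalted sample into 190 µL of buffer holding 0.2% polygalacturonate and 0.1 mM calcium chloride.

2. Monitor 235 nm against corresponding blanks, since the cleavage product absorbs there. Absorbance change per minute, divided by 4.6 and the light path in centimeters, equals micromoles formed per milliliter each minute.

3. Dialyze every candidate into its own best buffer so that it competes at full strength. Unstable proteins go to the closest tolerated pH. Candidates with similar curves, as fungal ones may have, can share a buffer. Never use phosphate, as it precipitates the calcium they need.

4. Spin down and remeasure protein and activity, because dialysis can cost both.

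5. Set one dose within 0.3 to 0.5 mg/mL and one calcium level, so neither biases the order. Lower the dose if strips all disintegrate alike.

6. Pair each treated strip with one receiving its final dialysate, because acid or alkali can do damage unaided. If this happens, dilute the buffer or ease the pH toward neutral. Add an inactivated enzyme, preferably a catalytic mutant, to establish that loosening needs catalysis.

7. Grade against the paired strip at roughly five hours and daily for up to a week, to catch fast and slow responses. Enter dry, dead tissue separately, since it is not maceration.

8. Reassay poor candidates before rejection, as they may have lost activity. Label every rank with its pH.

9. If the production bath has a set pH, also test production leaves at that value, since the order may change.

10. Run a parallel set in one buffer. This practice has little direct testing behind it, and the parallel set shows what it gains us on pineapple.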